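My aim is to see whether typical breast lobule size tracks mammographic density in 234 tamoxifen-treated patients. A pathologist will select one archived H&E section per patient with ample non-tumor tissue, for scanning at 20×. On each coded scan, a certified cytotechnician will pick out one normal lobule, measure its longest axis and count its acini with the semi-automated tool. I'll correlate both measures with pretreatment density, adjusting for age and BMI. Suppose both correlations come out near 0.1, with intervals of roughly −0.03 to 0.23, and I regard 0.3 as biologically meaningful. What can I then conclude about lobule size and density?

Let's follow lobule size from breast to spreadsheet. We start with thousands of lobules that vary widely within one woman. Surgery keeps one region, sectioning keeps one plane, and the reader keeps one lobule, perhaps cut through its edge. Nearly all the information about her typical lobule has been left behind.

Next we measure it. Inconsistent scoring could add noise, but with a trained reader and a semi-automated tool, that should be small beside severalfold differences between lobules. Even perfect remeasurement wouldn't make that lobule representative, and both measures share the same selection.

Finally we correlate. Sampling noise shrinks a correlation by the square root of the measure's reliability. For our upper limit of 0.23 to exclude a true 0.3, reliability must exceed about 0.6, which is optimistic for one lobule. At an illustrative 0.3, a true correlation of 0.3 appears as roughly 0.16, and our corrected upper limit becomes about 0.42.

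We can conclude that one selected lobule tracks density weakly at most, but we cannot exclude a meaningful relationship with typical lobule size. We should return to the scans, systematically sample about ten lobules per patient where available, estimate within-patient variation, and repeat the analysis using patient averages.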